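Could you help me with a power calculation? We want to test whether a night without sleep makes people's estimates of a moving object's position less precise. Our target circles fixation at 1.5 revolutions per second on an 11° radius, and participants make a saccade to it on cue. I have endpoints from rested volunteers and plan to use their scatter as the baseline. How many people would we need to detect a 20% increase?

Fix the speed before calculating power. Your target is trackable, but at about 104°/s, expect saccades to fall roughly 40% short, with extra scatter that need not reflect perception.

First, choose the smallest acceptable ratio of amplitude to radius. For 0.85, allow about 20°/s, giving 20/(2π × 11), or 0.29 revolutions per second. Recalculate if the radius changes, since linear speed appears to matter most. Next, check this approximate ceiling with stationary, slower and faster targets, including every short saccade. Finally, calculate your sample size from fresh baseline data at the speed you adopt.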